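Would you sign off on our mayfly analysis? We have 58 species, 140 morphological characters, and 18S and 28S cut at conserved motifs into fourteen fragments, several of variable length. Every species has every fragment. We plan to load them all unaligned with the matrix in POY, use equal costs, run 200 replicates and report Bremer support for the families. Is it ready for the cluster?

Missing sequence data, the usual complaint about combined matrices, aren't an issue with your complete coverage.

What stops me is that the comparisons themselves can change as the answer is sought. Under a single score, firm evidence can pull pliable evidence into line. Your morphology can thus steer the placement of nucleotides, despite equal costs, and you could recover traditional families while concealing molecular support for alternatives. Bremer values wouldn't warn you, as they don't capture alignment uncertainty.

Before submitting, align to secondary-structure templates and lock the positions that are confidently homologous across all species. Load those as prealigned, with gaps as a fifth state. Leave only ambiguous loops and stems unaligned, in separate fragments that keep non-homologous helices apart, and give morphology a weight of one. Run the molecules alone and your original plan as comparisons. If the original loses strong molecular clades, inspect its implied alignment, and don't favor it for having the shorter tree.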